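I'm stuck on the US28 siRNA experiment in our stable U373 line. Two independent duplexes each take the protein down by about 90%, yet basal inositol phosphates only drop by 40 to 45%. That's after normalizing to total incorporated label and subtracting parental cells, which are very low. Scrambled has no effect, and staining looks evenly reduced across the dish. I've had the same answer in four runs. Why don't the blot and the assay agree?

Both are probably right. My best bet is receptor reserve: US28 is so active that, when overexpressed, a tenth of the protein can sustain about half the signal, even without ligand. In order, I'd consider:

1. Signaling saturates, probably at Gq or PLC, though the limiting step is uncertain. Titrate one duplex from about 0.03 to 30 nM, keeping total RNA constant with scrambled, and plot inositol phosphates against protein from matched wells. A curve that rises steeply and then flattens supports this, and a lower-expressing clone may respond more proportionally.
2. The assay compresses the top end, because control cells deplete their labeled lipid during the lithium incubation. Try 10, 20, 40 and 60 minutes in 10 mM LiCl. If the apparent knockdown improves at early times, shorten the assay.
3. The blot overstates the loss, since faint bands fall out of the linear range. Run knockdown lysate beside 50, 25, 12.5 and 6% control lysate, diluted in parental lysate. Don't boil, as the receptor can aggregate.

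Do the dilution blot first if you have lysate left, then the titration, adding lithium only once knockdown is complete.

If it's still unclear, treat knockdown and parental cells with the inverse agonist VUF2274 at up to 10 µM, watching for toxicity. A selective drop in the knockdown cells points to remaining US28. If nothing moves, a CRISPR knockout will show whether your line simply has a higher baseline than the parentals. You'll also want the knockout if you need zero activity, since even US28 you can't see on a blot can still signal.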